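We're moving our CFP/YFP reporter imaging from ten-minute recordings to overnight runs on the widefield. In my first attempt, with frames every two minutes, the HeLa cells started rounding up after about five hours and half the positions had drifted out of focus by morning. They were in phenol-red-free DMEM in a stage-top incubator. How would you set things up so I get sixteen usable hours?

I'd cut the light dose first and add hardware autofocus. Rounding after five hours is most likely phototoxicity from CFP excitation, while the focus loss is probably thermal drift.

Image every ten minutes if the biology allows. Start at a quarter of your present intensity, with 2 by 2 binning and exposures of 100 to 300 ms, which usually leaves enough signal for whole-cell ratios. Collect only CFP and FRET during the run, saving direct YFP images for the beginning and end. Skip z-stacks, check that the light is off between frames, block UV if you use an arc lamp, and keep fields well separated.

The next suspect is the environment. Bicarbonate-buffered DMEM needs 5 to 10% CO2, depending on the formulation, and without phenol red you won't see it turn alkaline. Add 20 mM HEPES if the gas supply is doubtful. Include 10% serum if your assay permits, and check for glutamine, which many phenol-red-free versions omit. Fill the humidifier, use 2.5 to 3 mL per 35 mm dish and confirm 37 °C in a dummy dish. If weighing the dish shows more than about 5% of the medium lost overnight, overlay it with embryo-grade mineral oil, unless you are using hydrophobic drugs.

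For focus, warm the system for at least two hours and let the clamped glass-bottom dish settle for 30 minutes before saving positions. A 20x dry objective gives more depth of field and avoids oil drawing heat from the cells. Without hardware autofocus, run software autofocus on transmitted light at each position.

Do one pilot night with fields at the old dose, the reduced dose and transmitted light only. If only the fluorescence fields suffer, lower the dose further as needed. If all suffer while a sister dish in the main incubator stays healthy, fix the chamber. HeLa cells also round up for mitosis, so those that divide and flatten again within an hour or two are a good sign.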